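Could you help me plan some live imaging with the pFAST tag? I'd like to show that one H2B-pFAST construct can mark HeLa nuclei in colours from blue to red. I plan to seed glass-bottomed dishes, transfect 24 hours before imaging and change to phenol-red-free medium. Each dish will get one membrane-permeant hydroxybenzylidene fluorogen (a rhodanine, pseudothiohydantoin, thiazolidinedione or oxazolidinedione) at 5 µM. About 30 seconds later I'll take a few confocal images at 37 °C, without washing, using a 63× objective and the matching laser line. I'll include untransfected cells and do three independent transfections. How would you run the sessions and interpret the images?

Let's start with where the colour comes from. These dyes barely fluoresce in solution and light up when pFAST holds them rigid, so the dye sets the colour and we can leave it in the medium. Roughly, oxazolidinediones give us blue, thiazolidinediones cyan, pseudothiohydantoins green to yellow, and rhodanines green-yellow to red, depending on their ring substituents.

Could the dyes damage the cells and leave us imaging dying nuclei? To mislead us, a 5 µM dose would have to disrupt nuclear structure within a minute or two. That would be remarkably fast toxicity for these reversibly binding labels, and with DMSO at about 0.1% or less and only a few frames, it is very unlikely. The H2B has also been entering chromatin for hours before any dye arrives.

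Is 30 seconds enough? Small permeant dyes reach a monolayer's nuclei in seconds to tens of seconds if we mix well. A slower or weaker-binding dye might not fill every site, but that would only dim the signal without changing its colour or location. One extra frame at two minutes will show whether it is still rising.

So we can run this as planned. We focus in transmitted light, add an equal volume of warm medium containing 10 µM dye, and image. We use about 405 nm for the oxazolidinediones, 405 to 458 nm for the thiazolidinediones, 488 nm for the pseudothiohydantoins and HMBR, and 514 to 561 nm for a red rhodanine such as HBR-3,5DOM. For each dye, we set the emission window and gain separately and image untransfected cells identically. We should see chromatin-patterned nuclei with darker nucleoli, occasional bright mitotic chromosomes and little background, with the blue end probably dimmest. That shows one construct marking nuclei from blue to red, although brightness across colours won't measure relative expression.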